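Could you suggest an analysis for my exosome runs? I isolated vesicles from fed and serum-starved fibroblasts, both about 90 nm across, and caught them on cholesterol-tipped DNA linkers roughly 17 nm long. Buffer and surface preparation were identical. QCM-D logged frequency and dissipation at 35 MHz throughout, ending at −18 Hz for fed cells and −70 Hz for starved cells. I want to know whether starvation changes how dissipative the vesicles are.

Fit each run to ΔD = a|Δf|^0.85 and compare a. Take the baseline immediately before capture, bin the rising portion above noise, and verify log–log slopes near 0.85. Then calculate a = exp[mean(ln ΔD − 0.85 ln |Δf|)]. Higher a means more dissipation at matched frequency shift.

Avoid ranking by ΔD/|Δf|. Frequency shift is proportional to coverage, but hydrodynamic coupling between tethered vesicles makes dissipation grow more slowly. Your starved sample would look about 20% less dissipative merely because more bound. A linear extrapolation to zero coverage retains nearly all that bias.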